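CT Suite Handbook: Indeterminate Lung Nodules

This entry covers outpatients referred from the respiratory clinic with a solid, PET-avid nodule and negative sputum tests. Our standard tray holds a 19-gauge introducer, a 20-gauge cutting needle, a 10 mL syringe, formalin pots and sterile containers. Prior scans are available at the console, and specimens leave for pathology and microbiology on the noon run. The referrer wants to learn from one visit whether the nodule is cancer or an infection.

1. Fix two or three cores in 10% formalin, because cores detect the most cancers.
2. Aspirate through the introducer before withdrawal, which avoids another puncture.
3. Separate microbiology's portions unfixed, because formalin kills organisms.
4. **Always put the remainder in formalin for a cell block.** Even good-looking cores miss cancers, and the block may recover about half of those, which culture cannot do.
5. Accept malignancy in either specimen, since they fail in different patients.
6. Record block-only diagnoses, because the benefit rests on limited evidence.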